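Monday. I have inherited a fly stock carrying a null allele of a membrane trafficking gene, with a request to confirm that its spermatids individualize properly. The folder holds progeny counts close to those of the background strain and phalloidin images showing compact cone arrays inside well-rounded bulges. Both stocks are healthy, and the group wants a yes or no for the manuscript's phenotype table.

Progeny come from whichever cysts succeed, so these counts tell me little about their neighbors. The images arise from labeled actin, and cones can move together while leaving spermatids unseparated. I could therefore be holding this same folder if roughly half the cysts failed outright. That possibility rests on slim evidence and I don't know its frequency, but a yes requires seeing the membranes.

The phalloidin screen leaves the stock unresolved, so I'll book the transmission electron microscope. Before looking, I'll write down my tolerated difference from controls. Then I'll collect both stocks at two to four days old and cross-section their testes.

Staging comes first, or I'll mistake the shared cytoplasm of young cysts for failure. I want centrally placed cysts with differentiated mitochondria and a dense major derivative. Because that density develops before individualization, the background strain must tell me how often I admit unfinished cysts.

My sheet needs two columns. Under enclosure, I'll record whether each of the 64 axonemes sits with its derivatives inside a separate membrane. Groups in common cytoplasm count as failures, and swollen minor derivatives may accompany them. Under clearance, I'll record large cytoplasmic fingers, even on enclosed cells. Persistent active effector caspase behind the bulge would support that score, assuming this mutant stains.

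How much is enough? With no failures, the 95% upper limit is about 3/n, so reaching 5% takes about 60 independent cysts. Cysts cluster within flies, which makes that optimistic. I'll sample several males, count nothing twice and report fractions per male.

I'll also check mitochondrial differentiation and axonemal tubulin polyglycylation, since abnormalities there would prevent me from claiming a direct role. Partial failure would mean the gene contributes without being essential. The table gets a yes only if both columns match controls within my tolerance. Meanwhile, it gets "fertile, cone movement appears normal".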